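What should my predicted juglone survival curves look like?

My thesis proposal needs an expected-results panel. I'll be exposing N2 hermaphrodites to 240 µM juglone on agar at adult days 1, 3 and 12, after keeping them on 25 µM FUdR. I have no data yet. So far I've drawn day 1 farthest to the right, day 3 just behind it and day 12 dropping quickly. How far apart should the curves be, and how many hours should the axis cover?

Change the order first. Tentatively put day 3 farthest right, day 12 in the middle and day 1 on the left. Juglone resistance can rise sharply in early adulthood before fading, which makes day 1 an unreliable sole reference. Leave the hours schematic. Support for this order is narrow and other labs' results are mixed, so check direction and spacing with a pilot.

Add days 5 and 8, expose all ages together on one fresh plate batch, and measure decline from the best survivors. Give chronic paraquat and 37°C plate heat their own panels. Paraquat may peak on day 3 without the unusual day 1 sensitivity, while that heat assay should favor early adults over old ones. If only juglone reverses, call the effect assay-specific.

Avoid stating that young worms simply swallow more juglone, because uptake is untested. Some early gains appear to be true defenses. In liquid, tolerance can improve until around day 6 at 42°C and day 10 in harsh peroxide, and the peroxide gain holds in worms that feed poorly.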